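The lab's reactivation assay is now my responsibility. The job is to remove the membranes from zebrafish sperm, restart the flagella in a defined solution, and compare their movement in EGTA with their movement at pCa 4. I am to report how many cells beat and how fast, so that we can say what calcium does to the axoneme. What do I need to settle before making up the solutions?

The usual approach is to adjust ATP until the EGTA control looks lively, but that tells me nothing about whether cells will beat in calcium. In these sperm, going above 50 µM ATP speeds the beat in EGTA while fewer cells start. At pCa 4 the loss is greater, and 150–200 µM can leave nothing moving. I could easily blame calcium or my handling, although the same cells would beat with less ATP. Why this happens is unsettled.

So my titration needs both conditions. I will keep the demembranated sperm on ice and use them within an hour of collection. I will prepare 50, 100, 150 and 200 µM ATP, each with either 0.1 mM EGTA or 0.1 mM calcium chloride. All eight mixes get 50 µM ADP, which makes frequency less variable in EGTA. From movies at 100 frames per second, I will score the fraction beating as well as frequency.

The comparison needs one ATP level that works on both sides. I will start it at 50 µM and accept the slower beat.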